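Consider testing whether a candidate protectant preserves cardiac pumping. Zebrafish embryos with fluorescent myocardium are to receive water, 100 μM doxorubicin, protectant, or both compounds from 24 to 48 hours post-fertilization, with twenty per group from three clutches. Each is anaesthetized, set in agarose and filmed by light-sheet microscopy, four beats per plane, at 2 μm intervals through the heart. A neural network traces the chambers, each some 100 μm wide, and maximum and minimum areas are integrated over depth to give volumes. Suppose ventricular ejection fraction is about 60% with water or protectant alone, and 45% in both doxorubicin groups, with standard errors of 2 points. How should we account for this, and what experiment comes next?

Your number starts as light from the myocardium, becomes an outline in each plane, and ends as a ratio of summed areas. What falls between planes is lost, so could the spacing conceal a rescue? A 100 μm chamber gets about fifty sections, leaving an integration error of roughly a percent or less, mostly at the small end slices. Four beats per plane supply both extremes, and any proportional error cancels in the ratio. That cannot hide a 15-point recovery, particularly when the same method resolved a 15-point loss.

Further upstream, the protectant has to stay dissolved, survive a day in the bath, cross any remaining chorion and reach the heart. Doxorubicin evidently got in, but a normal result with protectant alone says nothing about its uptake. This limits how widely you can generalize, although the comparison at this bath dose stands.

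The likeliest account is that doxorubicin impaired pumping and the candidate gave no appreciable protection under this regimen. The difference between the doxorubicin groups is zero with a standard error of about 2.8 points, so the 95% interval is roughly ±6 points. A small benefit remains possible, but recovery of half the deficit or more is unlikely.

Next, keep the imaging as it is and run a protectant concentration series up to its tolerated limit, including a pretreatment arm and a comparator such as dexrazoxane. Measure the candidate in washed, dechorionated embryos by LC-MS. If it reaches an adequate internal concentration and ejection fraction stays near 45% while the comparator rescues, move on to another candidate.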